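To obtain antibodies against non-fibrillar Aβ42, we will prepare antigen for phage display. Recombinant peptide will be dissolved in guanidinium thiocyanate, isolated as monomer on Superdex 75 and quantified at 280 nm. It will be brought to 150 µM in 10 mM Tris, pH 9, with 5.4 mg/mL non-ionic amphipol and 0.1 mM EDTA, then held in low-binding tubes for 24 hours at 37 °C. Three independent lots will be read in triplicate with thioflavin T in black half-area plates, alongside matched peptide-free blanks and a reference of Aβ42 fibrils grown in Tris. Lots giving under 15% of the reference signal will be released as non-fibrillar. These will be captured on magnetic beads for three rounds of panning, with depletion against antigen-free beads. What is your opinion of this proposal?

Phage selection will enrich binders to whatever is on the beads, so much rests on the test that declares each lot non-fibrillar.

The starting material raises little concern. Guanidinium thiocyanate followed by size exclusion should remove seeds and denaturant, and the single tyrosine permits quantification at these concentrations. EDTA limits metal-driven aggregation, while pH 9 slows fibril formation. Nevertheless, 150 µM Aβ42 held at 37 °C for a day has ample opportunity to assemble. Amphipol may stabilise oligomers, but that outcome cannot be assumed.

The difficulty is that thioflavin T reports dye binding rather than fibril mass, and the samples and reference are in different environments. Amphipol at 5.4 mg/mL outweighs the peptide roughly eightfold. It could sequester dye, coat the binding grooves on fibrils, or favour a fibril form that fluoresces weakly. Alkaline conditions can also reduce the signal if they carry through to the reading. Peptide-free blanks correct for added background, but cannot reveal suppressed fluorescence, and three lots would share the same bias. A lot rich in fibrils could therefore fall below 15% of a reference grown without polymer. Even with an unaffected dye response, that threshold could admit enough fibrils to compete strongly during panning, since their repeated epitopes favour retention of phage.

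Binders to the beads themselves are addressed by depletion. Amphipol binders remain possible, but the polymer is a less likely target than aggregated peptide, and such clones are easily recognised in routine screening. Mistaken antigen identity would be much harder to discover afterwards.

The main risk is therefore releasing fibril-containing antigen under the wrong label. It is quite likely that the dye test alone is inadequate, although the lots may prove acceptable. Two precautions should precede panning. Require a dye-independent check of each lot, preferably negative-stain electron microscopy of unfractionated material. Also spike known amounts of reference fibrils into the complete amphipol buffer, and retain the fluorescence threshold only if those additions are reliably detected.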